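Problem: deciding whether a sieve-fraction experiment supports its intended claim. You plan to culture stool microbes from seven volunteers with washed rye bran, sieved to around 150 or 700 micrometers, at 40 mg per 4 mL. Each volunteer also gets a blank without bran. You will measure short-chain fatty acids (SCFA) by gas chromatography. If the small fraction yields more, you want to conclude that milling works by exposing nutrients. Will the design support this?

The blank lacks both food and particles, so nothing here separates their effects. Better access probably contributes to fine bran's advantage, but your design could overstate it. Non-nutritive glass beads modestly lift SCFA in stool cultures given 5% glucose in minimal medium for 24 hours, and smaller beads lift it further. Not every lab finds the same, so test your own system.

**Fix:** For each volunteer, add cultures with no beads and with washed, autoclaved beads matching each fraction, at both 40 mg and 1 g per tube. Feed them all equally, using 5% glucose in Bacteroides minimal medium and, separately, your medium with enough glucose to approximate the bran's yield. Compare SCFA and pH within volunteers after 24 anaerobic hours at 37°C.

**Interpretation:** Tight replicates without a rise mean glass matters little here. A rise at 1 g alone is inconclusive, since glass can have much less surface per gram. If fine beats coarse at matched mass, don't subtract that difference from the bran's. Word your conclusion to allow for effects beyond nutrient access.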